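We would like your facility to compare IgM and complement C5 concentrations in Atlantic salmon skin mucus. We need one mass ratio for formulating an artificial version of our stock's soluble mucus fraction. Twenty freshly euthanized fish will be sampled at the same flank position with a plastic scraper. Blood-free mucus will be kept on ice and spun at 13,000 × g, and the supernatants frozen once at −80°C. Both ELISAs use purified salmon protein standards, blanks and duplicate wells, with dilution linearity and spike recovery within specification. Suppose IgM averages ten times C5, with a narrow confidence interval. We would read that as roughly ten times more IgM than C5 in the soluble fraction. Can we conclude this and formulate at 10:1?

The ratio could mislead you if the two proteins were lost or counted unequally between the fish and the plate, so it helps to follow the sample through.

The scraper collects mucus, but it can also abrade skin and release tissue fluid. Blood-free samples remove the main concern, which is plasma rich in both proteins, and sampling one position keeps collection consistent. Plastic also adsorbs protein, but brief contact with a protein-rich gel offers little capacity for selectively stripping either one.

The spin removes debris, and with it any IgM or C5 attached to mucin aggregates or bacteria. That loss could be quite unequal and would matter if you wanted the composition of whole mucus. However, you are reproducing the soluble fraction, so whatever pellets is properly excluded.

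Mucus also contains proteases, and freezing can aggregate proteins. Fresh collection, ice and a single freeze limit the opportunity for both. Some cleaved protein may still register in an ELISA, but nothing you describe points to a differential error large enough to upset an approximate tenfold ratio.

That leaves the assays. Different antibodies give different signals per nanogram, but each ELISA is read against its own purified salmon standard, which puts both results on a mass scale. Mucins could mask epitopes or cause nonspecific binding, and your dilution linearity and spike recovery argue against substantial interference. IgM's much greater size would change a molar ratio, but you are formulating by mass. Finally, any water picked up during scraping dilutes both proteins equally within that sample.

With twenty fish and a narrow interval, you can conclude that the soluble fraction, as sampled from your stock, contains roughly ten times more IgM than C5 by mass. Go ahead and formulate at 10:1.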